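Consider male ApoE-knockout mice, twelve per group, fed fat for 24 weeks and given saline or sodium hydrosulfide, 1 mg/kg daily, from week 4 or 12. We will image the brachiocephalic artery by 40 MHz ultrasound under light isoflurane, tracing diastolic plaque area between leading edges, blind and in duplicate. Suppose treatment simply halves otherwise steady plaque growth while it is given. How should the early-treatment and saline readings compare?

I'll start with the plaque itself, assuming negligible area when the diet begins and one unit of growth per week. Saline mice reach 24 units. Early-treatment mice gain four units before dosing and ten over the remaining twenty weeks, reaching 14. Starting at week 12 gives twelve plus six, or 18. Sulfide is volatile and readily oxidised, but the halving is stipulated, so those losses are already included.

Next the plaque becomes an echo. At 40 MHz, resolution is roughly 40 µm axially and about twice that laterally. Thin early lesions could be missed, but by 24 weeks brachiocephalic plaques should be roughly a hundred to a few hundred micrometres thick. Blurring would have to hide about two-fifths of the saline area to erase the difference, which is unlikely. Leading-edge tracing limits the effect of echo width, and diastolic frames keep distension comparable.

Then the echo becomes a traced area, and here I may include smooth muscle beneath the plaque. That adds a broadly similar amount in both groups, which largely cancels in the difference but pulls the ratio towards one. As a rough illustration, true areas of 0.15 and 0.088 mm², each with 0.03 mm² of media added, give a ratio of 0.65 instead of 0.58. To abolish the gap, the treated media would have to be about three times as large as the control media, and nothing here suggests that. A shared offset cannot create a difference either.

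I therefore expect clearly smaller readings with early treatment at week 24. True area should be about 58% of saline, a reduction of about 42%, with ultrasound probably reading a little closer, at roughly 60 to 70% of saline. The groups should match at week 4 and diverge afterwards, with late treatment finishing between them.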